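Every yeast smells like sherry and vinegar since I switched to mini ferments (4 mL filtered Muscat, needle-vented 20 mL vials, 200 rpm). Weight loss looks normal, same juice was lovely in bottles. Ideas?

Your ferments are almost certainly getting too much oxygen from shaking such a small fill. The 16 mL of air in each vial holds about 4 mg of it, or roughly 1 g per litre of juice, whereas a wine ferment needs about 10 mg/L. Shaking keeps dissolving it, and the needle admits more as CO2 production fades. A little air tends to lower acetic acid, but this much can push both it and acetaldehyde (sherry) far above wine levels, even with normal weight loss.

For the next run, I'd make these changes together:

- Stop shaking, which should also bring replicates closer together.
- Fill to 14 or 15 mL, which cuts the headspace but leaves room for foam.
- Flush the headspace with nitrogen after inoculating. Leave the juice itself aerated, since the yeast needs a little oxygen early on.
- Connect the needle to a small water trap or low-pressure check valve, and use fresh butyl septa, because silicone passes oxygen readily.
- Harvest as soon as weight loss levels off, since tiny finished wines oxidise quickly. Chill, spin down and transfer to full, sealed vials.

Shaking doesn't have this effect in every setup, so check by running one strain in triplicate in the old and new setups, with a bottle as your reference. Compare the smell and, if you can, measure acetaldehyde and acetic acid with enzyme kits (ordinary wine has roughly 20 to 80 mg/L and 0.2 to 0.6 g/L respectively). Open some extra old-style vials about two thirds of the way through. If those smell clean, most of the damage happens at the end, and prompt harvesting matters most. Include uninoculated vials too, to see how much weight loss is evaporation.

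Acetic acid bacteria are a less likely contributor, though they would thrive in all that air. Check a spoiled vial under the microscope, or plate it on medium containing cycloheximide to suppress the wine yeast. If you find them, refilter the juice at 0.2 µm, sterilise the vials and needles, and grow fresh starters.

If juice is short, try 5 mL in needle-vented 10 mL vials, or 4 mL in vials of about 6 mL, unshaken in either case. Should those still smell wrong, keep the minis for ranking fermentation rates and judge aroma in airlocked bottles of 50 to 100 mL.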